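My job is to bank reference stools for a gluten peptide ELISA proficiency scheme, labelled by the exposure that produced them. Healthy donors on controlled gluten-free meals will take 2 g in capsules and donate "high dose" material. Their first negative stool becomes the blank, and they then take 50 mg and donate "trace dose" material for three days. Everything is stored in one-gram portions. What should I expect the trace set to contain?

Each label asserts an origin, yet the only evidence for it is the order of collection. Order is a poor guide when an earlier input trickles out on and off, since some of it arrives after it seemed to be gone.

So I expect a mixture: negatives, true 50 mg positives, and probably some positives owed partly or wholly to the 2 g. The bank would make trace exposure seem more readily detectable than it is.

I couldn't sort them afterwards by concentration, because the ranges overlap. Nor does the blank prove that a donor has cleared. Peptides from 2 g can reappear after days of negatives, a week or more from ingestion, possibly through gut retention or patchiness in stool.

I'll collect blanks first, after about two gluten-free weeks, an untested but cautious margin, and confirm them on two homogenised aliquots. Trace material comes next, 0.5 to 3 days after 50 mg, and the 2 g waits until day four. Any positive collected within both doses' windows gets labelled "source indeterminate".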